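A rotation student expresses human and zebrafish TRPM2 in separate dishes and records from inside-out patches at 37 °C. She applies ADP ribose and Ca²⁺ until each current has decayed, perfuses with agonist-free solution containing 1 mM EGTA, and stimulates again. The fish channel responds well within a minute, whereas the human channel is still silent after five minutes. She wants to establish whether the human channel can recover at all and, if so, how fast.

**Question 1. Why does the silent patch not establish irreversibility?**

Her wash leaves about 1 nM free Ca²⁺. If Ca²⁺ promotes inactivation, detailed balance requires the inactivated state to bind it more tightly, so the micromolar levels needed for activation are a poor guide. Recovery proceeds at roughly k₀/(1 + [Ca²⁺]/K), where k₀ is the Ca²⁺-free rate and K is the inactivated state's apparent dissociation constant. When Ca²⁺ greatly exceeds K, recovery nearly stops. This appears to happen to human channels at 1 nM, although zebrafish channels escape.

**Question 2. What should she wash with instead?**

She needs low picomolar Ca²⁺, which she can obtain with 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES, adjusted to pH 7.1 with NaOH. She must omit Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes the Ca²⁺-bound inactivated state. Every bath solution gets 10 µM dioctanoyl-PIP₂ to maintain that lipid and 200 µM AMP to block TRPM4-like currents. The pipette gets 1 mM EGTA.

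For any substitute chelator, she should estimate free Ca²⁺ as apparent Kd × total contaminating Ca²⁺ / unbound chelator. Levels between low picomolar and 1 nM are untested.

**Question 3. How should she measure and verify recovery?**

She should inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺, then sample washes from ten seconds to several minutes using 1–2 s agonist pulses. Exchange must be fast and pulses few, because each one quickly depletes the recovered pool. She then fits peaks, normalized to the initial response, against cumulative wash time without the pulses, and reports the time constant and plateau. Recovery will probably be partial.

To verify it, she applies EGTA and then CDTA for equal times to one patch, keeping zebrafish as a positive control. Recovery only after CDTA supports trapping. The human evidence remains qualitative, the picomolar values are calculated from 25 °C constants, and CDTA might remove structural metals. Nothing here demonstrates recovery in cells, where Ca²⁺ is far higher.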